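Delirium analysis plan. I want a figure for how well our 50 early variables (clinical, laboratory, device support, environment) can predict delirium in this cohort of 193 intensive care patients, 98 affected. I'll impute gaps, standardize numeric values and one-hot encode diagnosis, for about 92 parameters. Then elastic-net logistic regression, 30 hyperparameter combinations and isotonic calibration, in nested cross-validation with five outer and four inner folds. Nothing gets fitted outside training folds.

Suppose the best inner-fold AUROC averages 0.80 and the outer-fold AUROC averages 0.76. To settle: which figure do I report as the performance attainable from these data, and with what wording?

Let's draw the two loops and ask what each number has seen. In the inner loop we try 30 settings and keep the winner, so its 0.80 includes some luck in the selection. The outer folds score patients who played no part in imputation, scaling, tuning or calibration. That makes 0.76 a fair test of the whole procedure, and a gap of 0.04 is unsurprising at this sample size.

Could we be selling the data short by using a linear model? Thresholds and interactions, say between age and ventilation, may well exist. To change our account, though, they would need to add something like 0.05 to the AUROC and be learnable from about 154 training patients, with roughly 78 affected. We already have 92 parameters, and many clinical risk factors act in a broadly monotonic way. A flexible model would probably lose about as much through variance as it gained in fit, so elastic net is a sensible choice and a large hidden gain is unlikely.

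How firm is the number? With 98 affected and 95 unaffected patients, a rough 95% margin is 0.07 either way. That probably exceeds both any gain from switching models and the slight pessimism from training on four fifths of the cohort. We shouldn't derive the interval by treating the five folds as independent, because their training sets overlap.

So we report 0.76, with wording such as: "Elastic-net logistic regression using 50 early variables achieved a mean outer-fold AUROC of 0.76 in nested cross-validation (five outer and four inner folds; 193 patients, 98 with delirium), with all preprocessing, tuning and calibration confined to training folds. This is an internally validated estimate of the discrimination attainable with this approach in this cohort." We add the uncertainty interval and mention 0.80, if at all, only as the tuning score.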